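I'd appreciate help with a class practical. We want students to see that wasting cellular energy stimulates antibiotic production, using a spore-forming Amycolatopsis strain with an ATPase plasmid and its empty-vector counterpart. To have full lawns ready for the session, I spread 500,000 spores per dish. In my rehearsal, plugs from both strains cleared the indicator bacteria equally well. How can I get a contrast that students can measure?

First cut the inoculum to about 1,000 viable spores per dish, even though the plates will look thin. Full lawns probably run out of food early, prompting the control to make antibiotic and erasing the visible contrast.

Rehearse with 10³, 10⁴ and 10⁵ spores on equal agar volumes, and pick a density and day with dependable growth but small control zones. Do verify this before class, since the Streptomyces evidence is slim and labs disagree. If zones still match, request LC-MS of both extracts, which can reveal differences that plugs miss.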